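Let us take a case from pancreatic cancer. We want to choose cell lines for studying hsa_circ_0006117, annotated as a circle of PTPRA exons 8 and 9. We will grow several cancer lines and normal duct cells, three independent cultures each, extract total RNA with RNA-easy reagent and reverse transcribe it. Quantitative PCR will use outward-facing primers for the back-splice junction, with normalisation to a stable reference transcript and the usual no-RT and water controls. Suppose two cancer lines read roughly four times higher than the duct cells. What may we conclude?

Outward-facing primers point away from each other on the ordinary PTPRA message, so they cannot amplify it. When the end of exon 9 is joined to the start of exon 8, they face each other across the new junction and give a product. Total RNA extraction retains circles, and reverse transcription with random primers copies them even though they have no poly(A) tail. The reference transcript corrects for RNA input, while clean no-RT and water controls exclude contaminating DNA as the source of the signal.

We might ask whether something other than a circle could supply that junction, since trans-splicing or template switching by the reverse transcriptase can occasionally do so. To mislead us, however, such products would have to make up much of the signal at the exact junction of an already annotated circle, and nothing here suggests that they do. Reverse transcriptase can also travel around a small circle more than once, inflating the apparent copy number, but it meets the same circle in every sample, so that effect largely cancels in a ratio.

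A fourfold difference is about two PCR cycles at good efficiency, comfortably above the few tenths of a cycle by which technical replicates usually differ. Provided our three independent cultures agree and the melt curves show a single product, we may conclude that these two cancer lines express roughly four times as much hsa_circ_0006117 as the duct cells, as measured by its junction. The comparison describes abundance in these cultures, and leaves the circle's function for the next experiments.

That is enough to make our choice. We take the two high-expressing lines forward as the natural candidates for knockdown, sequencing the junction and confirming RNase R resistance as part of the usual characterisation when that work begins.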